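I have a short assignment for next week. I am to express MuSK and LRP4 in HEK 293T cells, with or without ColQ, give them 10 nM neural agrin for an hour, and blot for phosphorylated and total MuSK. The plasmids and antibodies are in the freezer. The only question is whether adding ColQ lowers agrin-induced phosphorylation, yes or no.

Changing a matrix protein makes me think about surface receptor. When ColQ-deficient myotubes are compared with wild type, phospho/total looks normal even though surface MuSK is reduced and phosphorylation per surface receptor is higher. That matters when someone wants to call activation unchanged.

I, however, need only the direction of an effect in HEK 293T cells. There, ColQ clearly lowers phospho/total, and accounting for surface MuSK just makes the drop bigger. Extra labeling dishes wouldn't alter my answer. I'll run the ordinary blots and compare phospho/total with and without ColQ.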